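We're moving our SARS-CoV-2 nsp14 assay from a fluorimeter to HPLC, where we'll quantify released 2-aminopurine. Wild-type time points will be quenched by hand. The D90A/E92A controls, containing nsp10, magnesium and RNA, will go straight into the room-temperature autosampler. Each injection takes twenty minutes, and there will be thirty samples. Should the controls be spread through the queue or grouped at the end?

In either order, some complete reaction mixtures will wait for hours with only a mutation to hold them still. A rate too small to notice in minutes can yield substantial product overnight, so position in a queue can become incubation time.

Your last control would wait about ten hours. Any product formed in the vial would inflate the background and shrink the apparent wild-type activity. Spread through the run, growing control peaks could be mistaken for column carryover or RNase contamination.

This may not happen with your preparation, because findings on D90A/E92A are inconsistent. With nsp10 it can liberate a penultimate reporter slowly after a delay, whereas FRET and gel assays can detect nothing despite generous amounts of enzyme. The cause is unknown, and neither result tells you what ten hours will do.

Quench the controls exactly as you do wild type, at the same reaction times, and use RNA without enzyme for zero. Before the full run, purify mutant and nsp10 separately and incubate each with RNA, alone and together at matched concentrations, sampling early and well after wild type finishes. Comparable product from a single protein indicates likely contamination. Product unique to the mixture supports residual catalysis, with wild-type carryover still an alternative. Note your detection limit, then distribute the quenched controls through the queue.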